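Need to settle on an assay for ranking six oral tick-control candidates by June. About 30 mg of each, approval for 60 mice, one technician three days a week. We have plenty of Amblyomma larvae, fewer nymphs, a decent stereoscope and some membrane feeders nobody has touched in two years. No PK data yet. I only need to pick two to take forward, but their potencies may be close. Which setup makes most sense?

I'd use oral gavage in mice, with larvae confined in glued capsules, and run it in two rounds. Without PK data, you need an assay that captures absorption and clearance as well as potency. Compound is ample, since 10 mg/kg takes only about 0.25 mg per mouse.

Spend four mice confirming that the capsules hold and your larvae engorge, because Amblyomma can feed unevenly on mice. Then test all six at 10 mg/kg, tolerability permitting, with four mice each and four vehicle controls. Load about 40 larvae, allow 24 to 48 hours for attachment, count those attached, and dose. House mice singly over water moats and collect replete larvae from capsules and moats twice daily until feeding ends. Count blind and rank by the reduction in replete larvae against controls, treating each mouse as one replicate. Don't infer feeding by subtracting attached counts, which misses feeders and can make partial control look complete.

Use the remaining 28 for the best three at two further doses, four mice each, plus four controls. Aim for partial kill, where close candidates separate best. Split each round into blocks containing every treatment, and arrange cover for collections and daily welfare checks. Small plasma samples at about 2 and 24 hours will help explain failures and break ties. If time allows, hold replete larvae through molting to catch delayed deaths.

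Larval immersion is a cheap prescreen if time gets tight, although it mainly measures contact activity. Switch to about ten nymphs per mouse if larvae feed poorly. Membrane feeding is better for intrinsic oral potency, but reviving it could consume your time until June.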